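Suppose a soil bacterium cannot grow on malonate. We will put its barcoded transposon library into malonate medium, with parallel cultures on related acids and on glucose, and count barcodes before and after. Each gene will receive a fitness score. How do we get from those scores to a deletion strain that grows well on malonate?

A score compares mutants with their pool. When most cannot grow, even feeble growth can score enormously. So grow the top hit's clean deletion beside the parent.

Each mutant normally carries one insertion, so combinations go untested. In Ralstonia on glutarate, robust growth requires also deleting a weakly enriched repressor whose loss alone gives none. Whether that extends to malonate needs testing.

If your deletion grows poorly, choose a regulator that is positive on malonate, strong on a related acid but not glucose, and near catabolic genes. Compare the double with both singles and the parent before discarding either gene.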